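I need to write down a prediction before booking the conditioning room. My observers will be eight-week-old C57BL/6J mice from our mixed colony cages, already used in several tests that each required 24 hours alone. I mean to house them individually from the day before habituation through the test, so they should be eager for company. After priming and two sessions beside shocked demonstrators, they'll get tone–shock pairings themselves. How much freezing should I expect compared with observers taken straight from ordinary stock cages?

A quick prediction of extra freezing from socially eager mice would get the direction wrong. Young C57BL/6J observers with this history of separations freeze less after about two days alone than observers left in groups. I should expect the shortfall mainly during their own tone–shock trials. If I ran only the isolated mice, I might blame a shallow conditioning curve on the strain.

I also shouldn't write that isolation makes them less responsive to another mouse's distress. That is possible, but so is a general reduction in conditioning or freezing that would occur without any demonstrator.

Neither possibility gives me a reason to isolate them. I'll leave them with their cagemates before habituation and between sessions. They can wait alone for roughly 15 minutes before the test without losing the enhancement. I'll score the first tone-only responses separately, since those reflect socially acquired fear more cleanly than responses after direct shocks.

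My prediction is more freezing during conditioning with group housing, and I'm booking the room on that basis.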